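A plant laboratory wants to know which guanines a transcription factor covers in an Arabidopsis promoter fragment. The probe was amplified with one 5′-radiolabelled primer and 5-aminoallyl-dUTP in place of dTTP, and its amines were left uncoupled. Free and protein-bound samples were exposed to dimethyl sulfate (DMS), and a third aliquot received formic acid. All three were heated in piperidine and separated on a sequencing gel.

The reading rule follows from what makes a band. Destroying residue n releases a labelled piece n−1 nucleotides long, so each lane displays its cleavable residues in order from the 5′ end.

In ordinary DNA, those residues are A and G for formic acid, and G for DMS. Aminoallyl-dU (X) also breaks under both treatments. The lanes from this probe therefore represent A+G+X and G+X, while thymines in the primer remain blank.

It follows that a band shared by both reactions need not be guanine. Assuming otherwise uses up one guanine in the sequence at every X, moving the apparent binding site progressively towards the 3′ end.

Instead, list all A, G and X positions, align a distinctive cluster with the ladder, and identify shared bands from the sequence. Subtract background, normalise the lanes, and calculate 1 − (bound intensity / free intensity) only for guanines, because X does not report guanine N7 accessibility.

Support for X cleavage is narrow and qualitative. Check it here with a probe amplified using dTTP, which should lack the additional bands.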